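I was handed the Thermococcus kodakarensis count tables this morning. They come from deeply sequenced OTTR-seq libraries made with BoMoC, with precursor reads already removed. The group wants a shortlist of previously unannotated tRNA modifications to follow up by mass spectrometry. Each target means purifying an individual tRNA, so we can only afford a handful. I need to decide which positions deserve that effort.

My instinct is to take everything significant above 5%, but that would waste purifications on ordinary Gs and Cs. Their background often runs that high, and at this depth the noisier ones pass even base-specific tests.

I'll test sites against their reference base's 75th-percentile rate, require Benjamini–Hochberg adjusted p < 0.05, and then **also demand over 10% misincorporation for G/C, or over 5% for A/U**. Significant sites falling short go on a moderate-confidence reserve list. These cutoffs have no measured error rate, so I'll plot our backgrounds before committing.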